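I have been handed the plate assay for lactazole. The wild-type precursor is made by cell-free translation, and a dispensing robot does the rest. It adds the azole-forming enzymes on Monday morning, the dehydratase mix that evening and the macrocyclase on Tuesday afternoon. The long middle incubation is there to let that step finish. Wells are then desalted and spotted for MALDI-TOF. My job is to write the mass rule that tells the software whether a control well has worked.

My first instinct is to enter the natural product, about 1401.4 for the singly protonated ion. But the dehydratase works all night with no macrocyclase around. I have no grounds to think that finished azoles will stop it, or that the serine spared in nature is inert. Five serines remain after azole formation, so I should count five water losses. That makes my expected main peak Dha4-lactazole, near 1383.4, and a native-only rule could fail wells in which every enzyme is active.

Could it come out heavy instead? I would expect that, near 1419.4, if the robot delivered dehydratase and macrocyclase together after the azoles. The ring can then close before a slow native site reacts. The sign of the error follows from when the macrocyclase arrives.

Here is what I need to do.

First, I will sample a well just before and just after the dehydration stage. Each of the four azoles should already have removed 20.026 Da. Dehydration should remove about 90 Da more, where the native pattern would take 72. If I see a larger loss, I will consider threonines too.

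Next, I will take that intermediate's neutral mass, subtract the leader amide and 18.011 Da, and add a proton to get my MALDI target.

The software should report all three product masses, the leader amide and the precursor region, so that stalled peptide is visible. I will send one well for LC-MS/MS to locate the extra dehydration, and call nothing native until retention and fragments match an authentic standard.

Since the control ought to make real lactazole, I will propose a single dispense: 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C.

The competition picture is only inferred from endpoints, so I will put all three schedules on my first plate before fixing the rule.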